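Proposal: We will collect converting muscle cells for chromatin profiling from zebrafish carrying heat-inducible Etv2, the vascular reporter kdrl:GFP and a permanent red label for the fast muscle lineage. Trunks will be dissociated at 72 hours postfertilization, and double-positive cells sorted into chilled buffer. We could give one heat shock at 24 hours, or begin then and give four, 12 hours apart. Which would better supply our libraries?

Review: Contamination by ordinary endothelium is the obvious concern, but your lineage label takes care of it. I am more interested in the second schedule, which keeps reapplying a stimulus that normally acts briefly. Many processes yield most under moderate drive, because forcing them also brings on effects that oppose them. When chemists quench glutaraldehyde with lysine hydrochloride, for instance, a large excess forms the colored product more slowly, probably because of the salt that comes with it.

Your dose is the number of shocks. The induced transcript is still elevated after 16 hours, so your spacing amounts to nearly continuous exposure, and you could finish a day of sorting with almost empty tubes.

Repeating Etv2 induction in these fish erases the response, even though kdrl is its own target. One shock leaves plenty of ectopic GFP cells at 72 hours, whereas four leave essentially none, for reasons still unresolved. Cultured human cells can convert during days of continuous ETV2, so any later culture work should test that schedule, with and without withdrawal. For this proposal, give one 30-minute shock at 38.5°C at 24 hours, inspect the trunks before dissociating them, and raise more embryos if you need more cells.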